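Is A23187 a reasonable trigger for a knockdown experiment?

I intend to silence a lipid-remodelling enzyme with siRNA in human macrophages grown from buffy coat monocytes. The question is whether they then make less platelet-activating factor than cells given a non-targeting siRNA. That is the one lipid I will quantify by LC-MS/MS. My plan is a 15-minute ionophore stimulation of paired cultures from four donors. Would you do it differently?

Your plan is sound. A brief ionophore treatment becomes a concern when someone wants a broad cyclooxygenase and lipoxygenase profile from mouse bone marrow macrophages. There, 1% Staphylococcus aureus-conditioned medium for 3 hours delivers substantially more overall, although agreement between labs is incomplete and anyone doing that work should compare the two stimuli at both times for themselves.

You are measuring platelet-activating factor in human blood-derived macrophages, where A23187 raises exactly the lipid you care about. The mouse comparison has no bearing on your choice.

Confirm the knockdown, then stimulate silenced and control cultures together in buffer containing calcium. Give each a solvent-only well for its baseline. Quench at 15 minutes with cold methanol and a deuterated internal standard, harvesting the cells as well as the liquid. Include an extraction blank, and check cell number and viability in sister wells, because transfection can affect both. Normalise to cell number and analyse the four donors as pairs.

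Go ahead with the ionophore stimulation.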